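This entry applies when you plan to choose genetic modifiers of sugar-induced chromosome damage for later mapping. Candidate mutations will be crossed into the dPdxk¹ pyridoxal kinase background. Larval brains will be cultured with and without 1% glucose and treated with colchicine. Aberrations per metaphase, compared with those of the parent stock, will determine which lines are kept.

Each line's score comes from mitotic cells that accumulate when colchicine removes spindles. In the parent mutant, glucose leaves about two fifths of mitotic cells with spindles, so a shared protocol does not ensure a shared arrest.

1. Immunostain parallel brains from every line and condition for tubulin, count mitotic cells with spindles, and look for anaphases. A modifier's effect on arrest cannot be assumed.
2. If no spindles survive, keep the protocol. If any do, give all groups 1.7 mM tyrosine (0.31 mg/mL) throughout incubation. This roughly halves resistance in the parent, and treating everyone keeps handling matched.
3. Restrict pyridoxal phosphate to rescue controls. It improves arrest but suppresses the damage on which selection depends.
4. Score breakage with and without tyrosine. It causes no detectable change in the glucose-treated parent, but the evidence is limited and your lines may differ.
5. Retain earlier counts, since surviving spindles alone do not invalidate them. Once breakage proves similar with and without tyrosine, choose the lines for mapping from matched preparations.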